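Fluorescent dextran is used to measure how fast cultured fly cells take in fluid. However, they begin expelling it within minutes. A drug that slows both intake and release can leave cells as bright as controls after long labelling, so the two must be measured separately. What a compartment holds need not reveal what has passed through it.

**Apply the idea**

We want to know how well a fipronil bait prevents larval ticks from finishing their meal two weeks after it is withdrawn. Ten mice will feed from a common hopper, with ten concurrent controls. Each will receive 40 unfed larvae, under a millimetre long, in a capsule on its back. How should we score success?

Finishing a meal is an exit, and exits vanish from a running total whenever something replaces them.

| Fly cells | Tick capsule |
|---|---|
| Brightness | Visible attached larvae |
| Dye entering | Larvae attaching or swelling into view |
| Dye expelled | Fed larvae dropping off |
| Dye retained by the drug | Dead larvae staying attached |

Subtracting successive attachment counts therefore makes the bait look too good, and can turn partial control into an apparent 100%. A shorter interval helps with dye, but cannot reveal the many feeders that microscopy misses.

**What to measure**

Base efficacy on recovered replete larvae. Keep each infested mouse in its own wire cage over water, and search twice daily through day 4, continuing while live larvae feed. Use 100 × (C − T)/C, with C and T the control and treated means per mouse. Hold the larvae about eight weeks and repeat with those that molt. Treat mice as the replicates and state how many yielded survivors, because one that ate little bait can supply the entire catch.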